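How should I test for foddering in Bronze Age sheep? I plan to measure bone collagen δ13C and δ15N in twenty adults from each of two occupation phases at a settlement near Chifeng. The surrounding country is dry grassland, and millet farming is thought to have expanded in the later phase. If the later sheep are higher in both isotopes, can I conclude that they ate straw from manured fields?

Subtract the δ15N rise that wild forage would cause before you infer manuring. In semi-arid northern China, wild annual C4 herbs average about 2‰ above biennial and perennial C3 herbs in leaf δ15N, so weedier grazing could raise both your measurements.

The local offset matters most. Results differ between labs, with C3 plants sometimes higher, and amaranth sits well above saltwort and foxtail grass. Check the main forage species side by side at several unmanured sites. Calculate D as C4 minus C3 δ15N, weighted by likely contribution to dietary nitrogen, and keep its sign.

Next, estimate each phase's C4 fraction, f, from δ13C. If the C4 and C3 nitrogen concentrations, N4 and N3, differ, replace f with f × N4 / (f × N4 + (1 − f) × N3). Subtract D × (f_late − f_early) from the observed rise, including uncertainty in D, diet and phase means.

If the residual is indistinguishable from zero, write that wild forage is sufficient, although millet remains possible. If it is clearly positive, present manuring as a candidate alongside baseline change, dung-enriched pasture and physiology.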